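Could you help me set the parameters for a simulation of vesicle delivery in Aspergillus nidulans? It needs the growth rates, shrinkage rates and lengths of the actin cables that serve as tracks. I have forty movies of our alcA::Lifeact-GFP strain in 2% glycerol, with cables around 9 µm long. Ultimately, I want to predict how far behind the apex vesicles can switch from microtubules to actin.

Remeasure the cables before fitting anything. On glycerol, alcA produces enough Lifeact to stabilize them, roughly tripling their length and cutting elongation sixfold. Your simulation would put the transfer zone too far back and make its tracks too persistent.

First, replace the glycerol in your minimal medium with 2% threonine plus 0.01% glucose, measured carefully. Pairing the inducer with a little repressor yields less Lifeact than glycerol does, yet enough for tracking. Use it for overnight growth at 28°C and for microscopy.

Next, collect 30–60 s movies at 100–200 ms intervals. Calculate length change over time separately for growth and shrinkage, and note each length just before disassembly. Plausible inputs are around 0.4–0.6 µm/s and 2–5 µm. If long meshes persist, add slightly more glucose.

Finally, allow for residual stabilization, since this recipe has had little validation. Run the model again with measurements from a separate alcA-driven GFP-tropomyosin strain, for which 2% glycerol is appropriate, and see whether your predicted zone moves.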